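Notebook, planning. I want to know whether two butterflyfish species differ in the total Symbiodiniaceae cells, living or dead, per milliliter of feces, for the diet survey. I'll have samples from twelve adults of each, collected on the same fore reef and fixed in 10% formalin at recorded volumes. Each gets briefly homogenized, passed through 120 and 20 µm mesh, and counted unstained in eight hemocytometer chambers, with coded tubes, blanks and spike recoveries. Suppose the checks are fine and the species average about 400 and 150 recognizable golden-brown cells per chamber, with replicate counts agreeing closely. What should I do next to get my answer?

The chamber averages differ by about 2.7-fold, but they describe suspensions, and my question concerns feces. Different pellet sizes or fixative volumes could enlarge or shrink that ratio. I will have recorded those volumes, so this only takes arithmetic for each tube.

What happens to the cells between the gut and the microscope? One species may digest them more thoroughly, and formalin and an unstained count leave me unable to say which were alive. That would matter for a claim about viable symbionts or the number eaten. I am asking how many cells are in the feces, living or dead, so a recognizable dead cell belongs in the count and one digested to fragments does not.

Pigment could also fade in the gut or in storage, leaving whole cells that I overlook. To erase the gap at equal dilutions, though, I would have to miss over sixty percent of the cells in the lower species while missing none in the other. Both get the same fixative, and these algae keep their round walls and usually enough colour to be identified. Some undercounting is plausible, but nothing here suggests such a lopsided loss. As for the meshes, cells around 10 µm across pass through both, and brief homogenization, good spike recoveries and closely agreeing chambers give me little reason to suspect major trapping or clumping.

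That agreement between chambers only tells me that each tube was counted precisely. Fish may differ greatly with their last meal, so my sample size is twelve per species, and the spread among them determines how convincing the difference is.

I will average each fish's eight chambers, divide by the volume counted, and multiply by total suspension volume over original fecal volume. Then I will compare the species with a Welch test on the logged densities and report the ratio with its confidence interval. I am fairly confident that this answers the question for this reef without further bench work.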